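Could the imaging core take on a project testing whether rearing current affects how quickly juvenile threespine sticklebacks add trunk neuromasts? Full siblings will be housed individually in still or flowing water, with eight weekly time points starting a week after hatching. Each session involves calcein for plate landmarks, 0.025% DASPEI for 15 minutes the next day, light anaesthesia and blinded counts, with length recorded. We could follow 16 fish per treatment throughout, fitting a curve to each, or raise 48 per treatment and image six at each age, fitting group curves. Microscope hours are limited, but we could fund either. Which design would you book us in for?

Following 32 fish for eight weeks takes 256 imaging sessions, while imaging 96 fish once takes 96. The extra hours would buy something real, because each fish serves as its own baseline and you get individual rates of addition. Your question, though, is about the average effect of current, which either design can estimate.

The fish being counted would have quite different histories. By the last week, a repeatedly imaged fish has been through seven earlier rounds of calcein, DASPEI, anaesthesia and handling, beginning when it was tiny. A fish imaged once has had none. DASPEI accumulates in the mitochondria of the very hair cells you are studying, and repeated loading and illumination could injure them. Calcein binds calcium and is deposited in the developing plates, with which trunk neuromasts are closely associated. I can't say that these exposures would alter neuromast addition, but it is a credible risk.

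Giving both treatments the same routine would cancel a simple shared effect. It would not cancel an interaction, and here there is an obvious route to one. If current influences addition through lateral line stimulation, weekly impairment of the hair cells could blunt the response in flowing water while doing little in still water. You could get precise curves that understate the effect, with no previously unstained fish to reveal it. A single calcein exposure the day before counting leaves little time to change neuromast number.

Other differences worry me less. Current may change growth, but recorded length lets you examine counts against size as well as age. Staining brightness might vary between treatments, but blinded counts are much less sensitive to that than intensity measurements. Full siblings limit genetic variation, and individual housing avoids shared-tank effects. Six fish per age will give noisy individual points, but each curve draws on all 48, although a subtle difference could still be missed.

I would book you in for 48 per treatment, imaging each fish once. Assign their imaging ages at random at the outset, so that the largest or easiest to catch aren't used first.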